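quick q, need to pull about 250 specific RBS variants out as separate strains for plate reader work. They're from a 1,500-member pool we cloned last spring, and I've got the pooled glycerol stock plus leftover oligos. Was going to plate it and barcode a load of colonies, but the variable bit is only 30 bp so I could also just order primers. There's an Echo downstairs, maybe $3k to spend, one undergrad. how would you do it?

I'd order primers and rebuild them. Even with a perfectly even pool, you'd need to screen about 3,500 colonies to find 90% of your targets. Cloning can leave a balanced oligo pool badly skewed, so you might find only half, and extra picking barely recovers the depleted ones.

1. Order 250 desalted forward primers in plates, each with the 30 bp variant plus 20 annealing bases, and one shared phosphorylated reverse primer. At 10 to 15 cents per base, that's $1,250 to $1,900, but get a quote first.
2. Amplify around the plasmid in 10 µL Q5 reactions for 25 cycles, dispensing primers with the Echo. Use about 0.1 ng of a nonfluorescent parent, if available, so background is obvious.
3. Treat with DpnI, ligate, transform 10 µL of cells in 96-well format, and spot dilutions on agar.
4. Pick three colonies each, since junction deletions are common, and sequence barcoded colony PCRs in one pool. Cover the promoter and reporter too.
5. Array the correct clones as glycerol stocks, and redo the misses.

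Have your undergrad pilot eight variants first, and allow about a month overall. If the plasmid amplifies poorly, amplify just the RBS and reporter and use Golden Gate.

Picking from the pool wins if any 250 spanning the expression range would do. It can also pay if you already have cheap colony barcoding running, but first plate the glycerol stock and sequence a scrape, since the leftover oligos won't show what survived cloning. Then pick for the well-represented targets and rebuild the rest.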